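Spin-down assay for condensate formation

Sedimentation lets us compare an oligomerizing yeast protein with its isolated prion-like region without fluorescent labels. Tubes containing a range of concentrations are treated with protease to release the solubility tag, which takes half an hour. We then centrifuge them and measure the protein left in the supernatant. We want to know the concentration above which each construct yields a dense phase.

1. Keep digests tightly sealed at constant temperature for at least 12 hours before spinning. Fully cleaved, weakly interacting domains can stay dissolved for 10 to 12 hours and then condense.
2. Spin both constructs at the same late time, so that slowness is less easily mistaken for a high threshold. An early tube without a pellet sets no lower bound.
3. Spin duplicates at 24 hours, and wait longer if supernatant concentrations are still dropping. Twelve hours is only a starting estimate and may fall short of equilibrium.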